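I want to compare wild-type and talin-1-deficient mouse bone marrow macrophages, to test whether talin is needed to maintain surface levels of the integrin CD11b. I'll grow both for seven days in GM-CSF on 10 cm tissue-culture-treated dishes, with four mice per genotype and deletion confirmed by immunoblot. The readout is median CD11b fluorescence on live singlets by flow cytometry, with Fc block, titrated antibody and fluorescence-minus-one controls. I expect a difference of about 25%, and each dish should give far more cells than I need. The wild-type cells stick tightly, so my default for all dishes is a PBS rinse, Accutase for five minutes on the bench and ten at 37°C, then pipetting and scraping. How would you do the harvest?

I'm looking for only a 25% difference, so a modest harvest bias could create or hide it. Fc block, titration and fluorescence-minus-one controls cover the staining, but they say nothing about which cells reach the tube or what happens to them on the way.

Talin is needed for integrin-mediated adhesion, so I expect many deficient macrophages to be loosely attached or floating. Discarding the medium and rinse would keep most wild-type macrophages while selecting the stickiest mutants, possibly those with the most integrin or those that escaped deletion. A bulk immunoblot wouldn't exclude that, and plentiful cells don't make a sample representative. I need to keep the floaters.

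That creates a complication, because GM-CSF cultures also contain dendritic-like cells and granulocytes, largely in the loose fraction and with their own CD11b levels. Once I pool everything, a median across live singlets could reflect a change in the mixture. I'll have to identify macrophages independently of both adhesion and CD11b.

Then there's the Accutase. It is gentle, but it is still proteolytic, and I haven't established that this epitope survives. Equal timing needn't mean equal effects, since mutants may spend the incubation fully exposed in suspension while wild types remain spread. Warm detachment also lets CD11b move between the surface and internal stores. Cold EDTA avoids the proteolysis and largely halts trafficking. It may cost me some wild-type cells to scraping damage, which I can afford, provided I clear the dish instead of taking only what lifts easily.

For every dish, I'll collect the medium and a cold PBS rinse onto ice, add cold calcium- and magnesium-free PBS with 5 mM EDTA for about 20 minutes, then pipette and gently scrape until the surface is clear. I'll pool all fractions from that dish and wash them into the same cold staining buffer. I'll then compare CD11b within one consistent macrophage gate, using live Ly6G-negative, CD64-positive, MerTK-positive singlets in both genotypes.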